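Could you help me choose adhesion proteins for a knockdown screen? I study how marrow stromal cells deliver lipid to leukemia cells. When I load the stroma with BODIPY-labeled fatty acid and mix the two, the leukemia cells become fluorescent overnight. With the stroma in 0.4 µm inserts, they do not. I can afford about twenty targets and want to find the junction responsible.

Before ordering, check that a junction is needed. Your insert prevents contact, but it may also retain large vesicles or budded lipid droplets, so the screen could target the wrong process.

1. Culture labeled, washed stroma in dye-free medium for about 24 hours.
2. Spin the medium at 300 × g for five minutes, keep any floating fat, and verify that it is cell-free. Above all, leave it unfiltered and unfrozen.
3. Give recipients about 500 µL per well in a 24-well plate. Alongside, test the same medium filtered at 0.4 µm, the final donor wash, and inserts at matched cell ratios.
4. Take confocal stacks at 6 and 24 hours. Calculate filtration loss from background-subtracted intensities as 1 − (filtered / unfiltered).

If unfiltered medium delivers label and the wash does not, contact is unnecessary, and release or uptake pathways become better targets. Large carriers remain an inference until you check probe adsorption to the filter and image isolated particles. If only mixed cultures show transfer, your adhesion screen is reasonable.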